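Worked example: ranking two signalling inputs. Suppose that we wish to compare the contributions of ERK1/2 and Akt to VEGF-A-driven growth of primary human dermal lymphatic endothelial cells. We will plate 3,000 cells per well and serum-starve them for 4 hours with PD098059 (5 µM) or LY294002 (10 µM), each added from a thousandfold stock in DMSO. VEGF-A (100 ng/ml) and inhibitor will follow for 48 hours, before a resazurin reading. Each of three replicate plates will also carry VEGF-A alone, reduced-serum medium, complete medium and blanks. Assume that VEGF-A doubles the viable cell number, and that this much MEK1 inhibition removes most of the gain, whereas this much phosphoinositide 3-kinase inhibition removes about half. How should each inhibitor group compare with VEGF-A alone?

I notice first that both inhibitor groups receive DMSO, while VEGF-A alone apparently does not, so solvent suppression could be credited to the drugs. A thousandfold dilution gives only 0.1%, however, which endothelial cells generally tolerate well. To explain even the smaller effect, it would have to remove a quarter of the total signal, and I would expect a few percent at most. It is also equal in both inhibitor groups, so it should not alter their order. Adding 0.1% DMSO to the VEGF-A wells would be an easy refinement.

I also wonder whether PI3K inhibition lowers resazurin reduction per cell. It could somewhat exaggerate the LY294002 effect, but reversing the ranking would take roughly a further 20% loss beyond any metabolic effect of MEK inhibition. I would treat the exact percentages as approximate.

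Setting the blank-subtracted reduced-serum signal to 1, I expect VEGF-A alone to read about 2, LY294002 about 1.5 and PD098059 roughly 1.1–1.3. Both inhibitor groups should thus fall below VEGF-A alone, to about 75% and 55–65% of its signal, respectively. At these doses, growth depends more on MEK/ERK, with a partial contribution from PI3K/Akt.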